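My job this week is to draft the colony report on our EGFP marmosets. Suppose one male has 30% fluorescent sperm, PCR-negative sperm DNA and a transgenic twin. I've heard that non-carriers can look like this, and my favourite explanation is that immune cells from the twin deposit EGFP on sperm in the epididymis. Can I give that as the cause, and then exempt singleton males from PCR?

No to both. I can say flatly that a non-carrier marmoset with a transgenic littermate can have about a third of his sperm register as fluorescent, despite strict gating, and so outscore a founder who transmits. Deposition by the twin's cells is only a candidate explanation. I can't even call the signal EGFP, because autofluorescence differing between males or ejaculates could also account for it.

Exempting singletons would turn that guess into colony policy. The effect hasn't been shown to be confined to males with transgenic littermates.

For the report I'll write: "This male is a probable non-carrier. The origin of his sperm fluorescence is unresolved, and rare transmission from germ cells below the PCR detection limit is not excluded."

He stays off the breeding list. Every candidate, singletons included, will get sperm PCR and PCR on skin fibroblasts that have been frozen, thawed and grown again for at least 5 days. I won't accept blood or untreated skin as confirmation, and I'll approve only males positive on both required tests.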